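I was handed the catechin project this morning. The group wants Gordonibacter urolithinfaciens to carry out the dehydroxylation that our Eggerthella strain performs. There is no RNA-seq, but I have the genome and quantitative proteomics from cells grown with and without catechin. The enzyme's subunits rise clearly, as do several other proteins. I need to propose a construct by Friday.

Neighbors that rise together often work together, whatever their annotations say. I will therefore map the induced proteins onto the genome and clone the whole cluster, including intervening genes that proteomics missed and any shared, constitutive accessory block. Choosing by name would fail for the dopamine enzyme, whose five essential helpers include helicase-domain and hypothetical proteins, while its predicted anchor is expendable. Catechin dehydroxylation needs helpers too, and I cannot assume sets are interchangeable. I will keep its own set intact and look for product by LC–MS/MS before trimming.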